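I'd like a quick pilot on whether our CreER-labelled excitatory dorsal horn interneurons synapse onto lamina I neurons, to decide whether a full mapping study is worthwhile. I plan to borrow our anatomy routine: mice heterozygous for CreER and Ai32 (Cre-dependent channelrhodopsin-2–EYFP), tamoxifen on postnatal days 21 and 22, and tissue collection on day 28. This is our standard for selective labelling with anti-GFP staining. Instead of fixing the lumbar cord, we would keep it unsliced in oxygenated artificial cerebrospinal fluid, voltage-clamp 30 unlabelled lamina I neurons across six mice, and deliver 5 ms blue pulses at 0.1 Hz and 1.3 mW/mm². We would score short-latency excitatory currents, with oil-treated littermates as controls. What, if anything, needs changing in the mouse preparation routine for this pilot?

A light-evoked current requires a chain of events. Tamoxifen must trigger recombination, channelrhodopsin must accumulate in the membrane, and light must depolarize the interneuron or its axon enough to release glutamate onto the recorded cell.

The anatomy routine establishes selective recombination and detectable protein by day 28. However, anti-GFP staining amplifies small amounts of protein, whereas firing a neuron requires many channels, each of low conductance. Collection comes only six to seven days after dosing, and part of that interval is spent on recombination. Protein from a single Ai32 allele is expected to keep accumulating for weeks, so good staining does not establish adequate photocurrent.

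The stimulus offers little reserve. An irradiance of 1.3 mW/mm² is around the level that half-activates channelrhodopsin-2, and blue light scatters further in unsliced cord. The superficial position of lamina I helps, and the intact tissue preserves connections, but neither ensures that weakly expressing cells reach threshold within 5 ms. Ten seconds between pulses allows substantial recovery, making repetition rate a minor concern.

At the recording electrode, choosing unlabelled cells limits confusion with direct photocurrent, while oil-treated littermates address leaky recombination and light artefacts. Short latency does not prove a monosynaptic connection, but would suffice to justify mapping. The unresolved outcome is silence. Thirty unresponsive neurons could mean either sparse connections or interneurons that never fired, and the oil controls would look identical in both cases. The pilot could then wrongly end the project.

More expression time addresses that risk. Dosing earlier would provide it, but could label a different population during development and forfeit the established selectivity. Recording later preserves that selectivity, at the cost of more myelin and somewhat harder access to lamina I.

The plan should therefore keep tamoxifen on days 21 and 22 and delay collection by about three weeks, to around day 49. Because that interval is an estimate, cell-attached recordings from a few EYFP-positive interneurons in the first cord should confirm that the planned pulse reliably evokes spikes before the remaining mice are used.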